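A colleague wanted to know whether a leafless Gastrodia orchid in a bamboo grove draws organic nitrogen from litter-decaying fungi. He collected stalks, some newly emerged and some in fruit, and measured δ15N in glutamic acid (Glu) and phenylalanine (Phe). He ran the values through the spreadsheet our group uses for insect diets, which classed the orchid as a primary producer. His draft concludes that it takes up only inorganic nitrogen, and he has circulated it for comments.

The conclusion does not follow. The spreadsheet computes trophic position as TP = (Glu − Phe + 8.4)/7.6 + 1, treating Phe as a fixed record of the diet. That suits insects. In a mycoheterotroph, however, Phe may end up about 10–20‰ higher than in the fungus, with Glu nearly unaltered. The fungus lifts Glu, the orchid lifts Phe, and subtraction erases the evidence. Expect a TP around or below 1 even when fungi supply organic nitrogen.

I recommend redoing the work as follows.

First, sample the orchid with several autotrophs in replicate plots of about 2 × 2 m. These missing references are the most serious gap. Use only young, fungus-free stalks, since woody fruiting ones may run a few per mil higher.

Second, obtain εGlu and εPhe individually, each as orchid δ15N minus the mean for that plot's autotrophs. Both should stand well clear of the reference variation. With decomposer partners, around 10‰ is a guide, though no cutoff. Enrichment near zero offers no support, but inorganic uptake can weaken a true signal.

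Third, subtract fungal values from orchid values. Clean mycelium is best, and densely colonised roots give an approximation. Without either, add 6.5‰ to autotroph Glu and take 0.7‰ from autotroph Phe, acknowledging that these estimates provide no independent evidence.

Fourth, claim support only if both ε values are clearly positive and the step from fungus to orchid is larger for Phe. Against the autotrophs, either amino acid may lead.

Finally, verify that any measured fungus has a TP of roughly 2–3, and see whether bulk δ13C, δ15N and nitrogen concentration agree.

The revision should admit that the expected fungal offsets rest on very little material and that their mechanism is untested. These data cannot establish carbon gain or degree of dependence, and demonstrating transfer takes tracers.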